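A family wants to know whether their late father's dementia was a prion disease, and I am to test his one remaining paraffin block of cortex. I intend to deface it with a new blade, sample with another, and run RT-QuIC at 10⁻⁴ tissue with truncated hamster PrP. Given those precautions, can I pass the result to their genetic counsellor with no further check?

Yes, that is the right way to cut, and yes, 10⁻⁴ picks up most sporadic CJD in an assay of this kind. But I can't skip the checks. That dilution misses some prion cases, and performance in sporadic disease doesn't establish it for an inherited form.

My dilution and threshold need choosing on cleanly cut controls, then confirming on independent positives and dozens of negatives matched for formic acid treatment. After that, I can call him positive if at least two of four wells rise and his mean maximum fluorescence clears the negatives' mean plus five standard deviations. One rising well means four more, judging all eight, and a recut if it reacts again.

A flat result would tempt me toward 10⁻² or 10⁻³. Real cases amplify there, but in one or more assays some negative brains do as well. Without validation, such a signal needs another method.

I'll validate before cutting his block, reserve sections for PrP immunostaining, and report a negative as "seeding not detected", with a recommendation to discuss PRNP testing.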